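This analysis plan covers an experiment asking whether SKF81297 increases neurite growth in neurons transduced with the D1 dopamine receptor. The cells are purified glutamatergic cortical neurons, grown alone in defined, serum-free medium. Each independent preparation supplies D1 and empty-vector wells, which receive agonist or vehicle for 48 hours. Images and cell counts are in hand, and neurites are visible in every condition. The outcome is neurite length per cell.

A hasty report would treat the neurites in vehicle wells as an artifact and reject a usable experiment. Such background is a concern when cells make the ligand of their introduced receptor. D1-expressing PC12 cells, for instance, apparently respond to their own dopamine, and need an antagonist during growth followed by washout and reserpine during testing. The present cultures contain glutamatergic cortical neurons with no dopamine-producing partner, and such neurons extend neurites as part of normal development. We will therefore analyze the existing images, with no repeat under receptor blockade or dopamine depletion.

Tracing will use fixed settings, with treatment labels hidden. For each preparation, we will average replicate wells and calculate the response as length per cell with agonist minus length per cell with vehicle. We will do this separately for D1 and empty-vector cultures. The D1 response minus the empty-vector response will estimate the contribution of the introduced receptor. We will report the mean of that difference with a 95% confidence interval, treating preparations as the independent replicates, and show cell counts alongside it.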